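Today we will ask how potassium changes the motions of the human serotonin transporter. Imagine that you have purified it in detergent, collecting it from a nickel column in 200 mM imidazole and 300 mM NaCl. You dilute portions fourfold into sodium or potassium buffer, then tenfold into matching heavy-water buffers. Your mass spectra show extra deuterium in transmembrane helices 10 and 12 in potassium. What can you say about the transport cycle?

Most of you would subtract the sodium curves, run a significance test and announce that potassium loosens both helices. After all, everything else was identical. But identical ingredients need not have identical effects on two protein states. Imidazole does little to this transporter in sodium, whereas in potassium it can boost exchange in helix 10, helix 12 with the C-terminal helix, helix 1b, and part of helix 5 with extracellular loop 3. It can thus imitate flexibility or hide protection, and more replicates just make the wrong answer more precise.

So begin with arithmetic. Your protein equilibrated in 200 divided by 4, or 50 mM imidazole, and was labeled in 5 mM. Your potassium sample also contained 75 mM and then 7.5 mM sodium.

Next, dialyze into each ion buffer without changing detergent or lipids, and verify that the transporter still binds a ligand. Split each preparation. Leave half alone, and give the other half imidazole at those same two stages and concentrations, matching the pH. You now have four conditions.

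At each time, for each peptide, subtract sodium uptake from potassium uptake. That difference with imidazole, minus the difference without it, is the bias. For its standard error with independent samples, divide each condition's variance by its number of replicates, add all four, and take the square root. Ordinary two-state comparisons resolve roughly 0.3 to 0.5 deuterons, but rely on your own scatter, ideally across neighboring time points.

Credit the ion swap with whatever survives dialysis. Whatever leaves with imidazole and returns with it depends on imidazole. Don't simply discard the regions I named, because genuine potassium effects can overlap them, as in loop 3 and the intracellular part of helix 12. Our knowledge here covers one detergent-solubilized protein and offers no safe concentration. Until you have done the test, report the change and the carryover, and leave the cause open.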